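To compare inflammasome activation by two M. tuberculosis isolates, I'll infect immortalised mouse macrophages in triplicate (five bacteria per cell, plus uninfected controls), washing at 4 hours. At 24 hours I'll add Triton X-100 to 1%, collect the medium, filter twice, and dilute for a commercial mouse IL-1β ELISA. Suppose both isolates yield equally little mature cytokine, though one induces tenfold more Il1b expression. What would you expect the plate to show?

Let's follow IL-1β from the gene to the plate. Il1b expression produces a roughly 31 kDa precursor that stays in the cytosol. Inflammasome activation lets caspase-1 cut it to the 17 kDa mature form, which is released. We have supposed that little takes this route with either isolate, so most remains inside the cells as precursor, with much more in the strongly inducing infection.

Now we add 1% Triton while the medium is still on the macrophages. Their membranes dissolve, and the stored precursor joins the small amount of secreted cytokine. What we collect is therefore a whole-well lysate. Filtering removes bacteria and debris but passes both soluble forms, and dilution reduces the detergent without changing their proportions.

At the plate, the precursor contains the entire mature sequence, and ordinary mouse IL-1β ELISAs generally detect it to some degree. Could weaker recognition save us? It would have to be very weak, because the precursor pool can greatly exceed the mature one. As a rough illustration, suppose each isolate gives 10 units of mature cytokine, alongside 200 or 2,000 units of precursor. With only 10% cross-reactivity, we would read 30 against 210. Only a kit that is highly selective for the cleaved form would keep the readings equal.

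We should expect the isolate inducing more Il1b to read substantially higher, probably severalfold and possibly approaching tenfold, with uninfected wells near background. That would look like stronger inflammasome activation while actually reflecting precursor production. To fix it, we should take the medium off the intact cells first, clarify and filter it, and only then add any detergent required by our validated containment procedure. We can assay the cell lysate separately and blot supernatants for 17 kDa IL-1β and cleaved caspase-1, since dying cells can also leak precursor.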